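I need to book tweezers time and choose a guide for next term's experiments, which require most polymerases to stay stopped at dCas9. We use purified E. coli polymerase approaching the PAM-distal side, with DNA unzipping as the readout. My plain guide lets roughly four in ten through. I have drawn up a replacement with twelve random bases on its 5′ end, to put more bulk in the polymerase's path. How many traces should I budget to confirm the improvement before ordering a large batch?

Budget for a different candidate, a guide with a six- or seven-nucleotide 5′ inverted repeat that pairs with the displaced DNA strand. Bridging the bubble should cut read-through severalfold. Your random tail will probably increase it. Polymerase displaces the guide from its 5′ end, and loose RNA there seems to help peeling start, even at saturating occupancy.

1. Pilot the bridging, plain and random-tail guides together. Evidence on tails is thin and comes from purified components, so measure yours.

2. Size the main experiment from that pilot, expecting the tail to do worse. At 80% power and two-sided 5% significance, separating 40% from 60% takes about 100 collisions per guide, and 40% from 50% about 390. Book extra traces, since many molecules have no collision, and use several chambers.

3. Stall polymerase, bind dCas9, wash, chase, quench and unzip. Fix chase time and GreB, which itself raises read-through.

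4. In each chamber, record the starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Separately measure spontaneous loss probabilities for polymerase (r) and for dCas9 with each guide (d).

5. After chasing, record U, the fraction with polymerase over 60 base pairs upstream of the target, and F, the fraction bare or with polymerase downstream. Remove apparent passage without collision as follows:

   c = 1 − U/[(A + B)(1 − r)]

   q = c(1 − r) + r

   Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

   Count polymerase that evicts dCas9 but stalls as removal without read-through.

6. Confirm that PAM-proximal read-through stays near zero and that bulk run-off agrees. The bridging guide should erase the PAM-distal force dip in most traces.

Order the large batch once the bridging guide passes these checks and beats both controls.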